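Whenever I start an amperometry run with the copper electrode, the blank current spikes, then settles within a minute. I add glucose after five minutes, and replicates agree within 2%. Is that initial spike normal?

Yes, it's normal. Applying the potential charges the double layer, usually in well under a second, and oxidizes the copper surface, which accounts for the slower tail. In alkaline solution, that oxide layer is what catalyzes glucose oxidation, so the electrode is getting itself ready. With the current settling within a minute and replicates agreeing within 2%, there's nothing to fix.

Your five-minute wait leaves plenty of margin. To keep the results that consistent:

1. Take your baseline from the average of the last 30 seconds before adding glucose, and leave the spike out of the analysis.
2. Keep the wait and stirring the same for standards and samples, because the background can still creep down slightly after it looks flat.
3. Choose the current range to suit the glucose signal. A brief overload at startup is generally harmless, provided it clears well before you measure.

Expect a bigger spike after polishing, since fresh copper has more oxide to grow. It would only deserve attention if settling took progressively longer, the settled blank kept rising between runs, or your replicates began to scatter. In that case, try fresh electrolyte first, then repolish and recondition the electrode.

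If you'd like tidier plots, most software lets you set a 60-second equilibration at the working potential before recording starts. Count it as part of your five minutes.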